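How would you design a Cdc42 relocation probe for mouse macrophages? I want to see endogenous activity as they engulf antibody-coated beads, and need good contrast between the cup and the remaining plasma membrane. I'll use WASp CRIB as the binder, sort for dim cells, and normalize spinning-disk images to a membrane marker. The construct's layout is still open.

Best answer: Folded membrane makes any cup look bright, but your normalization covers that. The delicate choice is how to gain affinity when your background is itself a surface the binder might stick to. Chaining copies is tempting, yet several feeble contacts acting together can hold a probe where its target is inactive.

For you, that could mean fluorescence around the whole macrophage, making local activation seem weak or widespread. Two directly joined WASp CRIBs produce such an outline in unstimulated HeLa cells despite a weak promoter, probably by reinforcing phosphoinositide binding. The cause is unproven, and macrophages may differ.

Start with one CRIB fused to dimericTomato. Also build a single-domain monomer and a version with the fluorescent protein separating two CRIBs. In HeLa, the dimer and the separated pair partly avoid the outline, and both outperform the monomer. Before adding beads, compare all three with free fluorescent protein and discard any with a pronounced edge. Keep whichever remaining design gives the best cup contrast.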